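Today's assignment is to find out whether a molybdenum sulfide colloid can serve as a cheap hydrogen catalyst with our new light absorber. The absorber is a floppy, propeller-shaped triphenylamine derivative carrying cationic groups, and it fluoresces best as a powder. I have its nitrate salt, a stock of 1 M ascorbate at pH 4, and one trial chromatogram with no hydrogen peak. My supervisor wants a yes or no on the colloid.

I should assemble the dye with added iodide before judging the colloid. A floppy emitter loses its excitation through motion when dissolved, and neither nitrate nor molar ascorbate can be trusted to aggregate it. Ascorbate may actually keep it in solution, leaving any catalyst short of electrons.

I will titrate sodium iodide into 0.1 mM dye in the ascorbate stock, bracketing 25 mM. I want the concentration where fluorescence quantum yield stops climbing, with particles visible by microscopy. For the reaction, the colloid goes in first and the salt follows quickly. There will be no annealing, which can cut rates by around an order of magnitude. Then I will purge with nitrogen and stir under white light.

Those numbers belong to a single, different dye family, so I need checks. Platinum tolerates iodide well enough to be my positive control, and vials given water instead of salt will test the need for assembly. I will also filter an active mixture and retest both fractions, expecting activity to remain with the solid.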